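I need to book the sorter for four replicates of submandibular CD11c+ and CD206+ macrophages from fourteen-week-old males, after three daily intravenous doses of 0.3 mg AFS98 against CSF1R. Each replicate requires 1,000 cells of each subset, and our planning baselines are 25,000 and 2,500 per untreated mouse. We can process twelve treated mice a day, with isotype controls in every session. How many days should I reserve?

Day-to-day variation would be the obvious worry, but controls in every session keep it from being confounded with treatment. The calendar really rests on something else, namely how much of each of two populations survives the same insult. Cells that all depend on a pathway during development needn't depend on it equally once established, so one depletion factor may not serve.

The CD11c+ cells should fall markedly. At an assumed 5% retention I'd get 1,250 per mouse, and a target of 1,500, including margin, takes two mice. CD206+ cells at 80% retention would give 2,000, letting all four replicates fit into one day. At 5% they'd give 125, requiring twelve mice per replicate. A one-day booking would then leave me three replicates short.

Brief blockade can spare CD206+ cells relative to CD11c+ cells, but findings conflict between labs. Our intravenous route is no guarantee, because route hasn't been tested as the cause. I'll hold four days and first put a few treated and isotype males through this exact schedule. I'll count both subsets per gland, check sections for F4/80 and CD163, and release days only when the lower of the two yields allows it.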